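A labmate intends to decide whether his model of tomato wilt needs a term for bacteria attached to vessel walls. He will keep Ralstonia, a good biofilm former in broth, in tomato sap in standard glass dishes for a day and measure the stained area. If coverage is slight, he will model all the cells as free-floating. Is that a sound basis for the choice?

Dropping the term on that evidence could build a limitation of the dish into a model of the plant. Bare glass can support very little biofilm in tomato sap. For one Ralstonia strain, a carboxymethyl cellulose–dopamine coating multiplies coverage by about six without any change of sap.

If coverage is slight, he should test his strain in sap on coated and bare glass, correcting each with a stained cell-free control. A rise means using coated glass, while no rise means examining nutrients, time and flow. Meanwhile, he should keep the attachment term.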